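Some sugar chains in zebrafish eggs end with a galactose sitting on another galactose. Add the usual bovine enzyme for removing terminal galactose, and nothing happens, although it trims your ordinary control perfectly. You would record no terminal galactose on a chain that plainly has it.

Now take PTEN, a protein whose oxidation we follow on antibody blots. One oxidised form gives hardly any signal, probably because the antibody can't reach its site, so we underestimate oxidation. Both reagents need a particular local structure, and both report a variant as nothing at all.

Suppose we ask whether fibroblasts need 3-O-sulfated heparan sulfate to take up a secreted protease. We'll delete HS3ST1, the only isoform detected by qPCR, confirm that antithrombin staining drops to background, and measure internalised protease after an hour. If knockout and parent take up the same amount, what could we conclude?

Antithrombin is our fussy reagent this time. It recognises certain 3-O-sulfated motifs, and the rest escape it as the extra galactose and the oxidised PTEN do. We would overestimate depletion, and might dismiss the very modification that the protease is using.

The qPCR doesn't save us, because undetectable transcripts don't guarantee absent products. Such cells can lose one structure and keep most of their measured 3-O-sulfate, though we don't know how widely that holds. We could conclude only that uptake doesn't require HS3ST1-dependent, antithrombin-binding sites. To learn what remains, digest purified chains with heparin lyases I and II, and quantify tetrasaccharides alongside disaccharides by LC-MS/MS with labelled standards. Then write that every surviving or unmeasured structure is still untested.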